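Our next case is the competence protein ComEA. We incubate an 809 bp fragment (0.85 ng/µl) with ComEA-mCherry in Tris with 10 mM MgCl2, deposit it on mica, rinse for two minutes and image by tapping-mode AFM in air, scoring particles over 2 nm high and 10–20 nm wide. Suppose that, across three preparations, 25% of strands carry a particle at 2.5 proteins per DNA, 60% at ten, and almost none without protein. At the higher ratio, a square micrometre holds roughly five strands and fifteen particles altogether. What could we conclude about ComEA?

We could conclude that ComEA-mCherry binds double-stranded DNA under these conditions, and that more strands are occupied as we add more protein.

The near absence of particles on DNA alone tells us that we are scoring protein, with little contribution from salt deposits or kinks in the strands. Since free protein also settles on mica, we should ask how often it would land on a strand by accident. An 809 bp fragment is about 275 nm long. If we count any particle centred within 10–15 nm of either side as touching, each strand presents a target of roughly 0.006–0.008 µm². With fifteen particles per square micrometre, we expect about 0.1 chance contacts per strand, so roughly 10% of strands would appear occupied. We observe 60%.

We can make the same comparison from the protein's side. Five strands offer targets covering only 3–4% of the surface, yet they carry at least three of the fifteen particles, or 20%. For random landing to decorate 60% of strands, we would need over a hundred particles per square micrometre. Our surface is far too sparsely covered for coincidence to explain the result.

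Most of the particles we see on DNA at the higher ratio are therefore real complexes, and the rise from 25% to 60% occupancy with fourfold more protein is what we expect of concentration-dependent binding.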